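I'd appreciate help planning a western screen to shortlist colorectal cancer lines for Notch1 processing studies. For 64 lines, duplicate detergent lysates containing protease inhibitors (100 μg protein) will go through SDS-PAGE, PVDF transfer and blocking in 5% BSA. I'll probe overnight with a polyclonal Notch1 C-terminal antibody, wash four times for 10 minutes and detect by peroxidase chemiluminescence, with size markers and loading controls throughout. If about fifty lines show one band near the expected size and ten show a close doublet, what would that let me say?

The obvious reading is that about sixty lines express detectable Notch1, and ten carry a second form worth investigating. With a C-terminal antibody, the main band is usually the furin-cleaved transmembrane subunit at roughly 120 kDa, while the precursor runs near 300 kDa. A close doublet around 110–120 kDa would fit that subunit plus a further cleavage product, although phosphorylation or a truncated allele could look similar.

Could the second band have arisen in the tube? Breakdown after lysis would make your shortlist a record of sample handling. However, you have protease inhibitors present, and handling damage tends to give smears or ladders that vary between preparations. The same sharp doublet in both lysates, alongside fifty identically treated lines with one clean band, makes that an unlikely explanation.

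The straightforward reading therefore holds. You could say that Notch1 is detectable in most of the panel and that ten lines reproducibly show two C-terminally reactive species, making them reasonable candidates for processing studies. Single-band lines may still signal, since the released intracellular domain is short-lived and often too scarce to see this way.

Take the ten forward with a few single-band lines of similar expression for comparison. A natural first experiment is to blot with a cleaved Notch1 (Val1744) antibody, with and without a γ-secretase inhibitor, to find out whether the lower band is the intracellular domain.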